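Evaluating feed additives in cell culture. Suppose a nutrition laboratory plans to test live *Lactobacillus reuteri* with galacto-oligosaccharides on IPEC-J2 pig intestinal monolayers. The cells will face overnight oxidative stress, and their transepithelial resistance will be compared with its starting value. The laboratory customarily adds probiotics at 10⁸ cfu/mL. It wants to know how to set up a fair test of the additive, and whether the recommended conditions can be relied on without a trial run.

The essential step is to test the complete additive, under stress, at tenfold inocula from 10⁴ to 10⁸ cfu/mL. A single heavy dose can conceal protection. On T84 cells exposed to toxin A, *L. rhamnosus* with bovine milk oligosaccharides works best from 10⁵ cfu/mL and fails above 10⁷.

Apply each inoculum directly to the cells, with and without oligosaccharides, in antibiotic-free medium. Include stress-only and oligosaccharide-only controls and a positive reference. Compare the fraction of baseline resistance retained.

The layout and the rules for reading it can be adopted immediately. Select on the challenged combination, since bacteria alone may favor another dose and unstressed cells cannot show protection. Do not disqualify a dose for acidity alone.

The numbers cannot be assumed. The 10⁵ peak is established for one strain and cell line, and not every sugar works as a partner. Likewise, 20% MRS broth needs checking as a reference against oxidative stress.

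The laboratory should therefore run the series first, adopting a lower dose if its advantage is confirmed and retaining 10⁸ if that does equally well.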